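In single, lactate-purified hiPSC-derived cardiomyocytes on hydrogels, returning to glucose can give larger, stronger cells at day 20 of differentiation that then weaken and drop out sooner than cells kept in lactate. A short pilot can therefore favor the wrong medium.

Continued glucose-free lactate can maintain force through day 40 in cells that remain measurable, with a slight rise on 10 kPa gels and a plateau on 35 kPa. This holds for WTC-11 cells in RPMI/B27 on Matrigel-patterned polyacrylamide. Results differ between labs, and another line or culture format may behave differently, so check your own cells.

Lactate-fed cells have higher mitochondrial respiration when assayed in their own medium, so metabolic maturation is a possible explanation. Alternatively, the initially stronger glucose-fed cells may pull loose. Dropout does not necessarily mean death.

For continued lactate feeding, follow these steps. The replating and feeding details are one workable recipe.

1. From day 12, purify for four days in glucose-free lactate medium.
2. Keep cells through day 40 in glucose-free RPMI 1640 with glutamine, B27 and sodium DL-lactate. Use 4 mM lactate at passaging and as a starting point for maintenance.
3. Replate onto gels on day 17 in the current medium with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Remove both after 24 hours, then feed every two days.
4. Measure the same cells on days 20, 30 and 40 with 1 Hz pacing. Report cell counts, geometric mean force and force relative to day 20.

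On soft gels, the cost is somewhat smaller, weaker cells early on. Even in lactate, you can lose about two thirds of measurable cells between days 20 and 40 on these gels. Check retention in a pilot, trying three times your required final number first. Stiff gels may need more.

In any longitudinal experiment, early rankings can reverse and dropout can distort averages, so judge conditions over the full duration.

Before a multiweek study, split one batch between both media at each planned stiffness. Follow about 100 cells per condition to your endpoint, tracking force, scoring detached and non-beating cells separately, and finishing with a live/dead stain. Confirm any lactate advantage in another batch and in each line you will compare.

Returning to glucose is fine for a single measurement near day 20 on soft gels, and right when your experiment or cells require glucose. For longer studies, keep a medium that already works while you compare. If both do poorly or cells mainly detach, fix adhesion first, then try a mixed-fuel or fatty acid medium. If glucose is equal or better, keep it. If lactate better preserves force and retention, adopt it.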